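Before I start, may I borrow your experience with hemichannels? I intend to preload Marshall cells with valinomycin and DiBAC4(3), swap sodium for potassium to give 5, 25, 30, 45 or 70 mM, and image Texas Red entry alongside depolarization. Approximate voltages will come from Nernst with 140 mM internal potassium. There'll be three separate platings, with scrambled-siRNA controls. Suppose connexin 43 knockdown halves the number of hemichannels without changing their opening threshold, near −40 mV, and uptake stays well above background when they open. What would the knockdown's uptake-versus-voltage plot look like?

At 37 °C, the five potassium concentrations correspond to roughly −89, −46, −41, −30 and −19 mV. Initial dye uptake depends on channel number, open probability and permeability per channel, so halving the number should scale the response without moving its onset.

If the plot proved misleading despite good scrambled controls, the likeliest cause would be the voltage axis, which both groups share. Nernst applies only while potassium conductance dominates. Open hemichannels add a nonselective conductance that pulls cells towards zero, more strongly in controls. This could steepen their curve and exaggerate the knockdown effect. However, the shunt appears only after opening begins, and would have to rival the valinomycin and native potassium conductances to matter much. Some distortion of the upper points is plausible, but a substantially different onset is unlikely.

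Anionic DiBAC4(3) can also pair with the potassium–valinomycin complex, making its fluorescence an unreliable check on that clamp. This would matter greatly if voltages were calibrated from the dye. Here they come from Nernst, uptake is read separately, and both groups receive identical reagents, so a common offset is more plausible than a false difference between them.

Finally, valinomycin depolarizes mitochondria, and prolonged energy depletion could open hemichannels or damage membranes independently of voltage. An effect large enough to obscure the curve would show as rising uptake at 5 mM potassium, and is unlikely to dominate a brief exposure with glucose present.

The knockdown plot should therefore have the same onset and roughly half the height above background. Uptake should be near baseline at 5 and 25 mM, borderline at 30 mM, and clearly raised at 45 and 70 mM, with initial rates about half those of scrambled cells. No rightward shift is expected, although the voltages should be labelled as nominal.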